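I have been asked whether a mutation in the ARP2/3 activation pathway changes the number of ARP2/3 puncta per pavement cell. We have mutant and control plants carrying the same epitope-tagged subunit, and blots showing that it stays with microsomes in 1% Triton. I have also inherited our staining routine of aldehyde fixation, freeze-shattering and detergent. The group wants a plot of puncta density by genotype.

My counts will mean little unless the complex stays in the cells. Our routine can extract it, so I could end up plotting what survived the washes. The blots cannot reassure me, because resistance in a membrane pellet does not predict retention in fixed tissue.

What I need most is MBS, which links amines to thiols, applied ahead of the aldehydes and again with them. Dilute Triton is then acceptable. Saponin is tempting, but I have no evidence that it would suffice.

I will make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. MBS goes into dry DMSO and gets diluted at the last moment, with no Tris, glycine or thiols around to use it up.

At room temperature, shoots get 20 minutes in PEM with 0.05% Triton and 400 µM MBS. Only then do they get an hour in PEM with 0.05% Triton, 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. After two 10-minute rinses in PEM with 0.05% Triton, I will blot them, freeze them between slides in liquid nitrogen, and crack them between cold blocks. Next come an hour of gentle shaking in PBS with 0.1% Triton and two five-minute rinses in PBS with 0.05% Triton and 50 mM glycine. Tag and actin antibodies go into that last buffer overnight at 4°C, followed by washes and secondaries.

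Support for this is only qualitative, so my pilot will include MBS-free and untagged samples at matched exposure. I will score only actin-positive cells, since unopened cells would give false zeros. Actin may be poorly preserved in an activation mutant, so I must check both genotypes before counting. Finally, my plot cannot be labeled as nucleation activity, because puncta persist when activation is disrupted.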